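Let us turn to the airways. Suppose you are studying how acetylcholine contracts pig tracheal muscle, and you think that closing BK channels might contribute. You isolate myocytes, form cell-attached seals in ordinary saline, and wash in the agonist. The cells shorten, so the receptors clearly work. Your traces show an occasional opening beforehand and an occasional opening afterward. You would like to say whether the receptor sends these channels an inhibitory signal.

You cannot say yet. Acetylcholine releases calcium, and calcium opens BK channels, so you may be pressing the accelerator and the brake together. Besides, a nearly silent patch has little room to get quieter.

The remedy is to press the accelerator yourself and keep it down. With 1.8 mM calcium outside, apply 1 µM ionomycin and record until activity is steady. Now add acetylcholine, keeping the ionophore present. Measure NPo, the average number of open channels, for several minutes in each condition. Divide the agonist value by the plateau value and subtract from one. That is your fractional inhibition.

Why not take calcium away? Because the brake may need it. Cytosolic phospholipase A2, for example, is calcium-dependent, although losing the response on chelation is a prediction.

Support for this approach is narrow and comes from vascular cells, so image your airway cells to exclude an additional calcium rise. Include vehicle controls for rundown, and watch unitary amplitude for voltage shifts. A positive result shows inhibition at high calcium, leaving its physiological size open.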